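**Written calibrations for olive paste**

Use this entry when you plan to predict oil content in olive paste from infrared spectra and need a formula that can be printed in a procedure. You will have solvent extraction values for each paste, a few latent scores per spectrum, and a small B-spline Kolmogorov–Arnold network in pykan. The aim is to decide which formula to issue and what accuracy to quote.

1. **Set aside validation and test pastes before fitting anything.** You will be choosing among equations, and the final accuracy must come from samples that played no part in that choice.

2. **Schedule ten seeds, with about six identical runs at three of them, including the seed you will cite.** This step matters most. On tahini spectra, pykan 0.2.8 can return anything from an excellent equation to a useless one at a fixed seed, although the network's score repeats. That is not established for olive paste, so these runs serve as our check.

3. **Send the entire calibration set through the network, convert, and refit the constants for 200 steps without the sparsity penalty.** The combination adds a few hundredths to typical R² on tahini and hardly anything on mango. It does not remove the need for step 2.

4. **Archive each equation as soon as it exists.** A rerun may never bring it back.

5. **Calculate validation R² and fidelity.** Fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))², where e is what the equation predicts and n is what its network predicts. We reject values under 0.5 to catch collapsed conversions. Read R² as well, since high fidelity can coexist with a loss of roughly 0.1.

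6. **Tabulate variation within seeds and among seeds separately, with the number of failures.** Pooling them would hide whether a seed pins down the result.

7. **Select on the two validation scores, then open the test set.** Issue the archived formula for similar pastes, and revalidate it for a new harvest, where it can stray unpredictably from its network.

8. **Act on the repeats.** If they agreed, record that in the procedure. If they did not, first see whether converting from a single checkpoint with all random generators reset helps, and require users to copy the archived formula.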